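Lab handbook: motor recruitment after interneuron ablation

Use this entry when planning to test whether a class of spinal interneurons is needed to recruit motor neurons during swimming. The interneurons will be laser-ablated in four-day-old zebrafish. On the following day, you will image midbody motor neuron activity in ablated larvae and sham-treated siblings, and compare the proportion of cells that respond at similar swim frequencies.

1. **Prepare the dye.** Add 20 µL of 1:4 Pluronic F-127:DMSO to 50 µg of AM ester dye for a 0.25% stock, then dilute 1:50 to 50 µg/mL. Pluronic helps disperse the poorly soluble ester. Begin with Rhod-2 AM in a few fish with GFP-marked motor neurons, because the two colors can be separated.

2. **Anesthetize, skin both sides of the midbody, and stop there.** This is the essential step. At 4–6 days, most nearby motor neurons load with the muscle in place. Digging down to the nerves adds fine surgery and risks a second injury that could be confused with your ablation.

3. **Bathe for one hour, then wash thoroughly with zebrafish Ringer's.** An hour works, although it has not been shown to beat a shorter soak. Washing clears leftover dye.

4. **Count overlap in confocal stacks of about three hemisegments.** Normally, some 85% of GFP cells contain Rhod-2, and about 5% of dyed cells have no GFP. Include ablated and sham fish, so that a loading difference is not read as lost recruitment.

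5. **Address poor labeling before continuing.** For low coverage, try a new dye aliquot and more complete skinning. For excess off-target cells, try a lighter touch and extended washing. If neither helps, use a genetically targeted indicator.

6. **Change dyes for activity.** Calcium Green-1 AM loaded by steps 1–3 gives swim-related signals, whereas Rhod-2 signals are described as weak. Report the overlap figures as Rhod-2 values, since they have not been established for Calcium Green-1.

7. **Record without anesthetic.** It suppresses swimming, so wash it out and image the paralyzed larva at 20 Hz while recording a motor nerve.

When both groups show about 80–90% coverage and around 5% off-target cells, run the whole ablation series with Calcium Green-1 AM and undissected muscle.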